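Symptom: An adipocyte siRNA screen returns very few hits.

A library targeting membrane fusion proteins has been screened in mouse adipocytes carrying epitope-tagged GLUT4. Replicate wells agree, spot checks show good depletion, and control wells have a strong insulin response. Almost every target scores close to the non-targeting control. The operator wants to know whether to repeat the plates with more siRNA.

Check the reporter first, since normal translocation does not guarantee sensitivity to depletion. Silence roughly ten known regulators equally in tagged and parental cells. Measure surface tag and native GLUT4 respectively, plus surface transferrin receptor in both. Plot knockdown/control ratios, tagged against parental.

A flat GLUT4 fit beside a receptor slope near one indicates a reporter fault, which rescaling cannot repair. Two flat fits suggest transfection trouble or noise. Evidence beyond one cell model is lacking, so confirm the diagnosis this way. Reassay important negatives in parental cells.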